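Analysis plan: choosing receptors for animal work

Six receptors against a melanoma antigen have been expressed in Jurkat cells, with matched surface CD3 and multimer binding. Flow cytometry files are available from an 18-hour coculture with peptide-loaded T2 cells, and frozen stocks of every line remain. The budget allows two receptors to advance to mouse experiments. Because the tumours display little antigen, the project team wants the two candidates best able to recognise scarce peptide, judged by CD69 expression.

We will first repeat the coculture with a 4-hour harvest and base the shortlist on that reading. The existing files cannot settle ties, because weaker receptors can reach the same CD69 plateau overnight despite needing around ten times more peptide early on. We will titrate peptide and advance the two candidates reaching a common CD69 intensity at the lowest doses, provided their 4-hour anti-CD3 responses match the others. Since support for this exact timing is slim, a pilot will confirm that the strongest response is above background and still increasing.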